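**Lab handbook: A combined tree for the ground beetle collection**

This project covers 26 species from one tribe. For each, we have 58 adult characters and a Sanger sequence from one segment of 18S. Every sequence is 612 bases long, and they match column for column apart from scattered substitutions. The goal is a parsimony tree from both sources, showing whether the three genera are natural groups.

Combining rRNA with morphology needs special care when lengths vary and the alignment is optimized during the tree search. Bases can then move to accommodate morphology, so structurally secure positions must be fixed first. Here the sequences have one length and differ only by substitutions. There are no competing gap placements, and the routine analysis is appropriate.

1. Check variable sites against the chromatograms, because a few miscalls can matter among close relatives.
2. Use the existing columns as the alignment. Folding the RNA would add little, since positional homology is already clear.
3. Join the sequence and adult matrices with equal weights, so that each change costs one step.
4. Search from many random addition sequences with branch swapping, to avoid settling on a local optimum. Summarize equally short trees with a strict consensus.
5. Calculate ordinary jackknife or bootstrap support, which applies because individual columns can be resampled.
6. Analyze each source separately to reveal any disagreement, then see whether each genus forms a supported clade in the combined tree.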